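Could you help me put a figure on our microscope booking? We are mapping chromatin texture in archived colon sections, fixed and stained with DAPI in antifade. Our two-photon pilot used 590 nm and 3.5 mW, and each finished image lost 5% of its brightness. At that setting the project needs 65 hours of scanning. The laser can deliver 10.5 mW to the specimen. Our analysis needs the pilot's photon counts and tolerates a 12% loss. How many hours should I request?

Provisionally request 13 scanning hours, plus handling time and a calibration session.

The booking hinges on whether 10.5 mW meets your fading limit. Squared signal with cubic bleaching would triple the dose, predict a 14% loss and push you into a longer booking. That cube is unsafe for DNA stains. For fixed DAPI near this wavelength, expect a bleaching exponent above 1 but no higher than 2, and a signal exponent around 1.7.

At triple power, budget for ninefold faster fading. Signal could rise 6.5 times, giving ten hours, but saturation is likely above roughly 7 mW. A fivefold gain gives 13 hours and 9/5 = 1.8 times the dose. With exponential decay, the loss is 1 − 0.95^1.8, or about 9%.

The evidence behind these figures is slight, so confirm them before paying. Measure signal per frame, S, and drift-corrected fading rate, k, on fresh fields at 3.5, 7 and 10.5 mW. Take the fastest setting with k/S below about 2.5 times the pilot's, and divide 65 hours by its signal gain. Check that texture scores agree at matched counts.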